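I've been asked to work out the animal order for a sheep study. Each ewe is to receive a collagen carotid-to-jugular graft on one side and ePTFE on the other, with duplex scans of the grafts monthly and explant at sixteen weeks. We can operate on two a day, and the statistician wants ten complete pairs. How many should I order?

Before counting, I notice that the pairing uses two structures that back each other up. When both are damaged together, a local complication can become fatal, and the subjects that drop out are those with the worst results.

The jugulars share the drainage of the head, and each would carry an anastomosis prone to stenosis. Ten ewes might leave us short of pairs, with survivors that flatter both materials.

Goats grafted this way can develop narrowing of both jugulars and brain edema by about four weeks, with engineered or ePTFE grafts. Findings vary among labs, and sheep may have different collaterals, so this is a suspicion I need to test.

I'll propose one graft per ewe, sparing the other vein, and ask for an unpaired sample size. If pairing is essential, I'll budget n/(1 − p). Borrowing a very uncertain loss of one third from goats gives fifteen. I'll order only a few at first and follow them beyond four weeks, with agreed neurological endpoints and weekly scans of both veins, then revise p. Bilateral narrowing will go straight to the vet as a danger to the brain.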